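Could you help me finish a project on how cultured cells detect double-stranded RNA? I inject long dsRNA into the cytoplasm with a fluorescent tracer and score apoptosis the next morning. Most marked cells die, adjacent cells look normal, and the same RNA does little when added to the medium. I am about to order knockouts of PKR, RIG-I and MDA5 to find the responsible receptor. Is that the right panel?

Add TRIF knockouts and PKR/TRIF double knockouts before anything else. Healthy adjacent cells argue against leakage, but cannot tell you what happens in an injected cell's endosomes. RNA in the medium may also signal through TLR3 and TRIF without killing, because cFLIP restrains caspase 8 until PKR shuts down translation. Your panel could therefore give PKR sole credit for a joint effect.

1. Track wild-type, PKR, TRIF, double and MAVS knockout cells from 3 to 24 hours. A morning count can miss delayed death.
2. Inject after six hours in 20 µM chloroquine or, separately, 20 mM ammonium chloride. Confirm that G3BP1/TIAR stress granules still form.
3. In PKR knockouts carrying gyrase B–PKR, apply 10 nM coumermycin, 5 µg/ml external poly I:C, or both, with a kinase-dead control. Joint fractional survival below the product of the single survivals suggests synergy, which TRIF deletion should remove.
4. Blot both cFLIP isoforms and cleaved caspase 8, and try rescue by cFLIP overexpression.

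This model comes from HeLa cells and TLR3's role is inferred, so delete TLR3 in your line too. Meanwhile, write only that cytoplasmic delivery induced apoptosis.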